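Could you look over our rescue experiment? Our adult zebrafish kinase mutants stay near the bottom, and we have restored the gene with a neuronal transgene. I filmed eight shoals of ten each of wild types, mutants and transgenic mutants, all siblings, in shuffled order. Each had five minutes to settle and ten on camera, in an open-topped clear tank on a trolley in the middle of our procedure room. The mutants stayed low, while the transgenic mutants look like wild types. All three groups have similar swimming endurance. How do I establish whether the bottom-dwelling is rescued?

You can analyse this as a standard rescue, using the videos you already have.

I would hesitate over normal-looking depth if it had been recorded in a sheltered chamber. Enclosure can remove a mutant's bottom-dwelling without noticeably changing wild types, and that could be mistaken for recovery. Your tank stood open in the middle of the room, and mutants without the transgene stayed low in that very position. The conditions that bring out the phenotype were therefore present when the transgenic fish were tested.

Here is how I would proceed.

1. Decide what remaining difference from wild type would be biologically meaningful, and write that margin down before calculating anything.
2. Have the videos scored blind to genotype. Split the water into three equal horizontal bands and average the proportion of fish in each over the recording.
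3. Treat each shoal as one observation, giving eight per group, and plot them all.
4. For the bottom band, estimate mutant mean − wild-type mean with a confidence interval. This establishes the size of the defect in this batch.
5. Estimate mutant mean − transgenic mutant mean. An interval clearly above zero is your direct evidence of rescue.
6. Estimate transgenic mutant mean − wild-type mean. Call the rescue complete only if this interval falls within your margin. If it extends beyond the margin, report improvement and say that full recovery has not been established. A non-significant difference alone does not show equivalence.
7. Inspect the middle and top bands to confirm that the rescued fish have regained a normal distribution and have not simply collected at the surface.

The similar endurance already argues against weakness as the explanation. If the estimates bear out your impression, state that neuronal expression rescues bottom-dwelling in shoals exposed to the room, and describe the tank position and lighting. That claim does not require another recording arrangement.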